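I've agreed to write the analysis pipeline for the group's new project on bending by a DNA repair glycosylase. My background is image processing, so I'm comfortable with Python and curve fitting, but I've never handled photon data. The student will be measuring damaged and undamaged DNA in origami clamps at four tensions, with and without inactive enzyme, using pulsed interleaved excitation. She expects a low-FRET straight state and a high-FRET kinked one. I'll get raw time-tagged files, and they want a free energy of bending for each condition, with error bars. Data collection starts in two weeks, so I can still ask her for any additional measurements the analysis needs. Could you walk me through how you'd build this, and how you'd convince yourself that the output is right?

I'd build on FRETBursts, converting the files to Photon-HDF5 with phconvert. Assign photons to excitation windows by microtime, estimate background, and run a dual-channel burst search, keeping bursts above about 50 photons. Correct for leakage, direct excitation, gamma and beta, select stoichiometries around 0.3 to 0.7, and remove bleaching events with an ALEX-2CDE filter.

Fit the unbinned efficiencies to two populations, sharing peak parameters where the data allow. Then ΔG = -kT ln(kinked/straight). Check burst variance first, because millisecond exchange calls for dynamic photon distribution analysis or H2MM instead. Bootstrap the bursts for counting error, but report uncertainty across three independent preparations.

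Ask her now for daily buffer, donor-only and acceptor-only measurements, two FRET standards with her dyes, an instrument response, enzyme alone and a slack clamp. Above all, request an enzyme titration at the lowest and highest tensions, since without saturation your ΔG mixes binding with bending.

Also get both DNAs as free duplexes, with and without enzyme, since protein and origami together may add mid-FRET background that biases ΔG. If such density is absent from the duplexes but constant across clamps with enzyme, including the slack one, fit it as a third component of fixed area and leave it out of the ratio.

To validate the pipeline, simulate known populations with PyBroMo, including unequal brightness, and confirm that you recover them with honest error bars. Real results should survive changes in burst threshold and any fixed area, and static populations should lie on the static FRET line of efficiency against donor lifetime. Expect ΔG to rise roughly linearly with tension. Where either state falls below a few percent, as is likely for undamaged DNA alone, report a bound.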